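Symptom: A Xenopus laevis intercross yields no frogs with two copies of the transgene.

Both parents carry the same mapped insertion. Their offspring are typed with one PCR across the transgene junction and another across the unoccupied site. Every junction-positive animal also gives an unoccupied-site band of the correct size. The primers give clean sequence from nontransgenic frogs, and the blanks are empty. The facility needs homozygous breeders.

Likely cause: This frog is allotetraploid. When the insertion interrupts both target copies, primers that normally favor the target may amplify its counterpart in the other subgenome. Homozygotes then show two bands. Nontransgenic DNA hides this behavior because its perfectly matched template wins the competition.

Diagnosis: Align the L and S copies and mark the differences within the amplicon. Sequence the unoccupied-site band from the two-band frogs, and compare it with both copies and the genomic part of the junction product. A read from the insertion's own locus supports hemizygosity. A read consistently matching the other copy marks a probable homozygote.

Remedy: For off-target bands, move the primers so that their 3' ends mismatch the other copy at more bases. Suspected homozygotes should lose the band, and hemizygous siblings should retain it. Save homozygote DNA as a control.

If every read is on target: With twelve or more carriers, the chance of missing homozygotes by luck is under 1%. Suspect an abnormal insertion, test both junctions, and favor another founder's line.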